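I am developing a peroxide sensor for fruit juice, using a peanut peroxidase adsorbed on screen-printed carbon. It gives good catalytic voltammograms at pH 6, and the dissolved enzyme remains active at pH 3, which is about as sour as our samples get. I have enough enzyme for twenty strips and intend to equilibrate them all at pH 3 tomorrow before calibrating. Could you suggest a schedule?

First find out how much acid the enzyme tolerates on this carbon, risking only a few strips. Adsorbed enzyme can be permanently inactivated where dissolved enzyme survives, possibly by changing shape, so tomorrow's soak could ruin the batch. Not every protein suffers this.

Calibrate at pH 6. Assign one fresh strip to each half-unit step downward, measuring its peroxide response at pH 6 before and after an assay-length exposure. Compare the fraction retained with a strip handled identically at pH 6 throughout. Stop when retention falls behind, discard that strip, and buffer your juice within the range that passed.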